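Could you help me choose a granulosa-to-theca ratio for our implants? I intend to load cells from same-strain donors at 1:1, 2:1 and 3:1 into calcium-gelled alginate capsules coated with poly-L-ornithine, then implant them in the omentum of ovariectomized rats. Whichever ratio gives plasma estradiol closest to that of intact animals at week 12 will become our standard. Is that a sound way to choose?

Your week-12 sample comes after day 40–60, when estradiol starts declining in some calcium-gelled capsules of this design despite steady progesterone and mostly live cells. You could end up adjusting cell ratios to compensate for the gel.

Findings vary between labs, so check yours. Assay both hormones weekly through day 90 alongside empty-capsule and ovary-intact controls, and examine explants for mineral. If only estradiol keeps dropping, even without deposits, run matched capsules gelled with strontium chloride, which prevents the drop in affected coated omental implants. Then rank your ratios in the gel that holds estradiol level, keeping calcium if it does.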